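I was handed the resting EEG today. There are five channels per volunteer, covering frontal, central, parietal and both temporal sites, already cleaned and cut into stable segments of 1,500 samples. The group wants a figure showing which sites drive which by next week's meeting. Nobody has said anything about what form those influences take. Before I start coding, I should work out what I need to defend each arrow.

I would normally use partial directed coherence (PDC) with at least 100 phase-shuffled surrogates. But I cannot assume linear coupling here. A couple of nonlinear links could produce false arrows all over the figure, and those could pass the surrogate test.

So I'll also run partial mutual information on mixed embedding (PMIME). For each site, I'll search all plausible lags, adding whichever lagged signal supplies the most conditional information about its future, by nearest-neighbour estimation, until the improvement is insignificant. Other sites with selected lags count as drivers.

If PDC comes out far denser, with conflicting edges, I'll suspect nonlinearity and doubt its whole map. Pruning a few arrows wouldn't rescue it.

PMIME doesn't win automatically, though. EEG coupling can be band-specific, which can defeat PMIME while PDC copes with the linear case. If both complications seem present, I'll write "unresolved".

Experience elsewhere is mixed, so I'll check edge detection rates on about 100 simulations each of linear, quadratic and band-limited networks matching our segments' length and spectra.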